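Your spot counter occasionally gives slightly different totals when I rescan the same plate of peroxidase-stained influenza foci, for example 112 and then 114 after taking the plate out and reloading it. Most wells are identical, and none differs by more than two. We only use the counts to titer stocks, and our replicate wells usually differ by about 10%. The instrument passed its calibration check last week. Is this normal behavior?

Yes, this is normal. Reloading the plate shifts its position and illumination very slightly, so a faint focus near the detection threshold, or two foci that nearly touch, can be counted differently from one scan to the next.

A difference of two in 112 is under 2%, well below the 10% you see between replicate wells. That replicate spread is itself about what random sampling of virus particles produces at 100 foci per well, so rescanning variation has no meaningful effect on your titers. With the calibration check passed, there is no need for service or adjustment.

Continue to scan each plate once with the same settings and average the replicate wells. Making sure the wells are dry, wiping the underside and seating the plate in the same orientation will help keep the counts consistent. Do contact us if the differences ever approach your replicate variation or the software starts visibly missing clear foci.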